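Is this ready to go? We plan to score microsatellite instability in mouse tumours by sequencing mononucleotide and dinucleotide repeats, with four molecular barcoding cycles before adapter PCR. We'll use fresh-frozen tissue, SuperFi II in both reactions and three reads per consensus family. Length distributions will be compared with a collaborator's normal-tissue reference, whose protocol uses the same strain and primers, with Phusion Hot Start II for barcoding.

Fixation damage is the usual fear with tumours, but your tissue is frozen.

However, your samples and reference pass through different copying processes, and copying can itself create the variation you're scoring. Any difference in artefacts will then look biological, especially if they arise early enough to dominate a barcode family.

Here, extra polymerase stutter would make stable tumours appear unstable. At tetranucleotide repeats, SuperFi II can stutter twice as much as Phusion despite their shared proofreading and DNA-binding features. The cause is unknown. The barcoding enzyme can count for more than the adapter enzyme, and consensus doesn't equalise them. For your shorter repeat units, this is only a suspicion.

Settle it before using tumour DNA. Split a few normal DNAs between the two barcoding enzymes, use one adapter enzyme throughout, and compare shortened and lengthened reads locus by locus, both raw and after consensus. If they differ, adopt the cleaner enzyme, and build your normal reference with the same lot you'll use for the tumours.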